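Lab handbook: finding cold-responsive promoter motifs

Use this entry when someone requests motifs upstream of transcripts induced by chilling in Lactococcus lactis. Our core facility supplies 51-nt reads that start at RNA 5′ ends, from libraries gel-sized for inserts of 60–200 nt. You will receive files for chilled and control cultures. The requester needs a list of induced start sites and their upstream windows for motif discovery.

1. Measure 3′ adapter content in every sample. Gel sizing can leave roughly half the reads carrying it.
2. Trim 3′ ends before mapping, or sites yielding short inserts may vanish from your list.
3. Shorten unmapped reads base by base until their 5′ prefixes match exactly. Stop around 14–16 nt, because chance matches multiply below that.
4. Count stranded starts by insert length, requiring adapter for short inserts, because length classes can mark different promoters.
5. Test induction and search for motifs within each class, since pooling could blend distinct signals.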